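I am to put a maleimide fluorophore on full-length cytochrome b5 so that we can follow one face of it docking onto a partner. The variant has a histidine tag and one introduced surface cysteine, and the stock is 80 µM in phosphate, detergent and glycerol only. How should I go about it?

I'd be counting on one reagent to touch one group among many. Reactive conditions tend to find other susceptible groups, and the by-products pass for the target. In radiolabeling, the base in a heated fluorination can flip an amino acid ester's handedness without changing its mass.

My other susceptible groups are lysines. If the cysteine is blocked and I wait for color, they'll take the dye. The probe could still report binding, and I'd credit the wrong face.

This stock has no reductant, and b5 cysteines can pair into disulfides that TCEP, for unknown reasons, fails to open. So I'll try 10 mM DTT for 30 minutes and require all monomer on a nonreducing gel. Then I'll desalt thoroughly, add fivefold dye at once, stop after two hours, and confirm the site by tryptic peptide mapping.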